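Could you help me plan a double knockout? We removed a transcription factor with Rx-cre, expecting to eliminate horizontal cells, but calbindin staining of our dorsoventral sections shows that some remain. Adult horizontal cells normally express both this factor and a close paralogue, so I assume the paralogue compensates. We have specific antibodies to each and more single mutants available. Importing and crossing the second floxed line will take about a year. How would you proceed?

First establish that there is any compensation to explain. Rx-cre may leave unrecombined cells across much of the retina even when nasal deletion is complete. Your section plane misses that nasal territory, so ordinary cells with an intact gene could account for the remainder.

Begin by staining spare slides for calbindin together with the first factor. Any horizontal cell that retains the factor escaped deletion and offers no evidence of redundancy.

Next, collect fresh eyes, marking their orientation in place and keeping left and right apart. Map the factor in wholemounts. The nasal preference is known only from one colony, so use whichever region proves fully deleted in yours. Assuming it is nasal, cut nasotemporally near the optic nerve head and compare nasal counts with controls at the same eccentricity. Keep temporal results separate, and verify the loss with another horizontal cell marker.

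If fully deleted retina lacks horizontal cells and those elsewhere retain the factor, these data give no reason for the cross. If factor-negative horizontal cells persist, the paralogue is worth testing.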